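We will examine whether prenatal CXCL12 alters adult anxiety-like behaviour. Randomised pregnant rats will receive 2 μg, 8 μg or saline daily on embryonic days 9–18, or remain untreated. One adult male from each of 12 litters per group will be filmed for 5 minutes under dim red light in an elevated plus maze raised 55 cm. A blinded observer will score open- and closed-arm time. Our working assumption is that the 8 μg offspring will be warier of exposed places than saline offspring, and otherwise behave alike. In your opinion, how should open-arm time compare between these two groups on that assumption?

Your prediction depends on whether these animals have the properties the maze relies on. It was developed and validated largely in adult male rats, and it assumes that they move normally, are motivated to explore, and can tell an exposed ledge from a walled alley. Your subjects are adult male rats too. A prenatal treatment could in principle alter locomotion or exploratory drive, and markedly inactive animals might stay in a closed arm for reasons unrelated to fear. Your assumption that the groups otherwise behave alike excludes that, and closed-arm entries on the videos will let you check it in the real data.

The lighting also deserves a thought, since rats see dim red light poorly and generally venture further in darkness. To erase the difference, it would have to make the open arms feel as safe as the closed ones. That is unlikely, because rats detect the missing walls with their whiskers and still prefer enclosed arms in low light, and 55 cm is a conventional height. Dim light also helps with the opposite danger, that controls avoid the open arms so completely that there is no room for a further fall. Your saline group shares the stress of maternal dosing, which might lower its baseline somewhat, but is unlikely to bring it near zero under these conditions.

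On your assumption, I would expect the 8 μg offspring to spend less time in the open arms than the saline offspring, with correspondingly more in the closed arms and similar general activity. The size of the gap depends on how much warier they are, but the maze as planned should report its direction correctly.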